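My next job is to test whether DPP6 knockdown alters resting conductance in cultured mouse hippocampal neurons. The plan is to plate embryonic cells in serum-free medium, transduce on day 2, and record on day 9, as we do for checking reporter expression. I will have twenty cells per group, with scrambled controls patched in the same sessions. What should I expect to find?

I notice that the date was chosen for a different and probably faster event. A response that takes longer than its allotted time looks small or missing, however real it is.

Mature lab-grown retina behaves that way with morpholinos, which make cells skip a piece of RNA. Their effect can keep rising for weeks, possibly owing to slow entry and RNA turnover, so the short schedule used for flat cultures undersells them.

Here fluorescence supplies the short schedule, and conductance may be the straggler. If DPP6 matters, I suspect day 9 will understate it, and I could wrongly write "no role". It might also really have none in these cells. A single date won't tell me which.

The closest guidance is one laboratory's observation in mouse cerebellar granule neurons. They are still changing electrically at days 8–10, and DPP6 knockdown shifts conductance much more at days 14–18, once they have stabilised. Same-session controls cannot make up that difference. I can't assume the same calendar for hippocampus, so I'll pilot both groups near days 10, 14 and 18, continuing if necessary. Once controls fire repetitively and their resting potential and input resistance level off, I'll fix that window for the main comparison.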